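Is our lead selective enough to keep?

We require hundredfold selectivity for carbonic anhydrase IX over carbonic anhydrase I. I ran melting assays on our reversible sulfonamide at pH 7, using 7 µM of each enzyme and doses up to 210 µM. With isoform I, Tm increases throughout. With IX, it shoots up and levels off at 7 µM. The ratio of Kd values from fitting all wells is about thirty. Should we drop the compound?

Recalculate the IX affinity before deciding. Its curve levels off at one equivalent, where equilibrium predicts further gains. Very tight ligands can do this, perhaps because they dissociate slowly. Fitting those wells can raise the apparent Kd around tenfold, enough to reverse your decision.

Keep the full fit for isoform I. For IX, establish the active protein concentration Pt and take only the first saturated dose Lt:

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku)

Here Ku is the unfolding constant at that well's Tm, calculated from the ligand-free melting temperature, unfolding enthalpy and heat capacity change. Use the binding enthalpies and van 't Hoff equation to bring both isoforms to one temperature, then take Kd(I)/Kd(IX).

This approach has been tested only narrowly, so repeat IX at pH 5, where binding is weaker, with appropriate unfolding parameters. Divide each IX result by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs and pKz are the sulfonamide and zinc-water pKa values. If these intrinsic constants fall within about twofold, judge selectivity from the revised pH 7 ratio. Otherwise, it remains unresolved.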